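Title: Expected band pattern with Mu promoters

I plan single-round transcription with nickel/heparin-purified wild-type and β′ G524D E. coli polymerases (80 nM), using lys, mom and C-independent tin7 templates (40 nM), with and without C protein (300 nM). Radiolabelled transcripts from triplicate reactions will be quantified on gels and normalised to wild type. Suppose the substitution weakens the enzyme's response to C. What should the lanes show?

With C, the mutant should give weaker lys and mom bands than wild type. Without C, both enzymes should give faint or absent lys and mom bands but clear tin7 bands of similar intensity. Transcript lengths should not change.

The lys and mom promoters need C for efficient initiation, so a poor response to C lowers their yield, whereas tin7 can fire unaided. A generally less active mutant preparation would also weaken lys and mom, especially in a single round, but it would lower tin7 without C too, so your design already separates the two explanations. The signature to expect is reduced C-activated lys and mom transcription relative to each enzyme's own tin7 signal without C.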